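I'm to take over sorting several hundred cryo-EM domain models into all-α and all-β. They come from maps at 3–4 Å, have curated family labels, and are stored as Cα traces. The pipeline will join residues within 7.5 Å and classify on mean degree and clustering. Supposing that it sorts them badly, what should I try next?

Both descriptors sit downstream of one inherited distance. A permissive definition of "neighbour" can give different architectures similar statistics, so I should question it before replacing them.

In good crystal structures, radii like mine merge these classes, probably by creating triangles in both. The same averages separate them near 5.5 Å, then fail by 5.0 Å. I suspect the cutoff would be my problem too, and I could wrongly blame the descriptors. Still, my coordinates are rougher, and so small a window might shift or vanish.

I'll test that by rebuilding the networks from 5.0 to 8.5 Å, finely between 5 and 6 Å, keeping consecutive residues linked. I'll select on training families and score each class on the rest. If I'm right, accuracy should rise somewhere below 6 Å. Chemical links would need atoms I lack, so the sweep comes before any verdict on the measures.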